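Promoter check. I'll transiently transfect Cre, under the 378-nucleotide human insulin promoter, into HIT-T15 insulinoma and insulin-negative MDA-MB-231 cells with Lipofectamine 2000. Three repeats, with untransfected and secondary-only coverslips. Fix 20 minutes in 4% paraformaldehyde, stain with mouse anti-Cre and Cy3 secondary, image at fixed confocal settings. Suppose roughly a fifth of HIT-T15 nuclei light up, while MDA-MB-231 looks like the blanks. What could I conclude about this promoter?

Your stain reports Cre protein directly, and nuclear signal absent from untransfected and secondary-only coverslips is good evidence of expression. A fifth of HIT-T15 cells is reasonable for transient transfection, so it needn't mean that the promoter is silent in the rest.

The main alternative is that MDA-MB-231 cells never received the plasmid. To explain a completely blank result, however, delivery would have to fail almost entirely in all three repeats. This line generally takes up plasmid with Lipofectamine 2000, and even a several-fold lower efficiency would leave scattered positive nuclei if the promoter were similarly active. Poor delivery could exaggerate the contrast, but is unlikely to create it. A constitutive reporter in parallel would document that directly.

Immunofluorescence can also miss low expression. That matters if you later use this construct for recombination, because very little Cre can cause permanent excision.

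You could conclude that the 378-nucleotide fragment drives Cre expression in HIT-T15 and gives no detectable expression in MDA-MB-231, supporting the expected preference for insulin-producing cells. Keep the claim to these two lines and this detection limit. Broader beta-cell specificity would need more cell types, and excluding leakiness would need a loxP reporter.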